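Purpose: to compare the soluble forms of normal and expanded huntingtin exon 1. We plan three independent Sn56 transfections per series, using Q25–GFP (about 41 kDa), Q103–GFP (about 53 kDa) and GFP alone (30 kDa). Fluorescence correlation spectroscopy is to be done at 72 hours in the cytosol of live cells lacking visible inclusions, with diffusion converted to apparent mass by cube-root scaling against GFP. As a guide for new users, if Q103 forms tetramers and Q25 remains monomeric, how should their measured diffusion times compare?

Following the protein from synthesis to the detector, a Q25 monomer carries 41 kDa and a Q103 tetramer about 212 kDa. Diffusion time scales with hydrodynamic radius, so the roughly 5.2-fold mass difference becomes about 1.7-fold in time. Cytosolic viscosity and the focal volume largely cancel in that ratio.

The first place Q103 could go is into inclusions, which would remove it from the soluble pool, but you are selecting cells without them. Some could also remain monomeric and pull the average down. However, each species contributes to the correlation in proportion to its number times its brightness squared. Even with half the subunits left as monomers, tetramers would supply about 80% of the amplitude, so the ratio would fall only modestly.

On the way through the focus, either fragment might bind microtubules or actin and appear too large. To mimic a tetramer, a Q103 monomer would have to spend roughly a third of its time immobilised while Q25 remained free. Exon 1 lacks most of the regions through which full-length huntingtin engages transport machinery, and nothing here suggests such strong, selective binding. Comparing Q25 with GFP will reveal any substantial stickiness shared by the fragments, and brightness per particle will check whether Q103 contains several subunits.

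At the final conversion, cube-root scaling assumes similar shapes. Exon 1 is partly disordered, so it may move somewhat more slowly than a globular protein of equal mass. That should change the ratio only modestly, although cubing turns a 10% timing error into about a 33% mass error.

You should expect Q103 to have a diffusion time about 1.7 times that of Q25. Relative to GFP, the guide values are about 1.1 for Q25 and 1.9 for Q103, and the resulting masses should be reported as apparent.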